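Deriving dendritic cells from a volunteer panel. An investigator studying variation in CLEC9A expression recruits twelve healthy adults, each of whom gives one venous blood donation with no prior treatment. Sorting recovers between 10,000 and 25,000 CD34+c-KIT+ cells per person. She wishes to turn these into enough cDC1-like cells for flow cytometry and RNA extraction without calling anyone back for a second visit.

The conventional route, expansion in cytokines and then culture on OP9/OP9-hDLL1, was designed for cord or mobilized cells, and resting adult blood progenitors can falter at both stages. Omit the first stage. Culture 1,000 progenitors per well in FLT3L-based medium for 14 to 21 days on irradiated stroma made of 2,250 human marrow mesenchymal stromal cells and 750 OP9-hDLL1 cells. The human stroma lifts live output about tenfold, to nearly 100 times the input, and favors the cDC1 phenotype. Reports are inconsistent, and serum-free OP9 can also work, so confirm the benefit on a spare donation.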